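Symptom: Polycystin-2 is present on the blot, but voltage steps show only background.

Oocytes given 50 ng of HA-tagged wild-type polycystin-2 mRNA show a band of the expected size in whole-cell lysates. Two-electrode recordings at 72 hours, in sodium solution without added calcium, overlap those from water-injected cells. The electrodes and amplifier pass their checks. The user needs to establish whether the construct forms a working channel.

Likely cause: The recording was made too soon. Even 90 ng can yield no detectable current at days 3–5, and a lysate band does not demonstrate surface expression.

Remedy: Inject a fresh batch with 90 ng and incubate for seven days. These conditions are not widely replicated, so confirm that the current exceeds week-old water controls and falls when an equal amount of dominant-negative D643K mRNA is included.

Caution: Try this before substituting F604P. Polycystin-1 can depress that mutant's inward current while enhancing wild-type current, making it a misleading stand-in.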